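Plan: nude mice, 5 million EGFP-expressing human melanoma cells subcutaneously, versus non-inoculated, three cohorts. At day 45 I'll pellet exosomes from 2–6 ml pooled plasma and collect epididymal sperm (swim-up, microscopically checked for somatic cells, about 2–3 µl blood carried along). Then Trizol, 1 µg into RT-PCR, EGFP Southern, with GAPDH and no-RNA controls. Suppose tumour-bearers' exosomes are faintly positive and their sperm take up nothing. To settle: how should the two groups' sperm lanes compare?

Let's ask what could put EGFP into a sperm tube without uptake. Trizol extracts whatever comes along, and microscopy won't reveal exosomes, so we start with the blood. Our 2–3 µl holds roughly 1–1.5 µl of plasma, over a thousand times less than the volume giving only a faint band. Could loading 1 µg undo that gap? Both preparations yield little RNA, so we load much of each. Even allowing for poor exosome pelleting and several pooled mice, carryover should stay well below detection, and swim-up reduces it further.

Trizol also lets some DNA through, so a stray tumour cell could contribute both gene and transcript. But we would need hundreds of circulating cells per millilitre to expect one in that blood, and it would then have to follow the swimming sperm. That is unlikely.

Finally, could the Southern light up a misprimed mouse product? Mice have no EGFP sequence, so stringent washing should remove the probe, and any background would affect both groups.

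With no uptake, we expect the two groups' sperm lanes to look alike: no EGFP band in either, GAPDH present in both, and blank no-RNA controls. The carried blood is too little to make the tumour-bearers' sperm positive.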